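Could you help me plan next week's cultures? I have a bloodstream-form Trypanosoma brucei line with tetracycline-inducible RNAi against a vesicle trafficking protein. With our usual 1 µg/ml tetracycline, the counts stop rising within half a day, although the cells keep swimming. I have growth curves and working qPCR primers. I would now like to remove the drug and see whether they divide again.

Switch to doxycycline and find the lowest dose that fully arrests your line, starting around 300 pg/ml. Your usual induction may be hundreds of times stronger than necessary, so carryover could sustain RNAi and make a temporary arrest look permanent. Doxycycline is potent, but so little washes out well enough for recovery. Tetracycline needs roughly 2 ng/ml and may be less consistent. This guidance rests on one VSG RNAi line, so check it in yours.

1. Using tetracycline-free serum, run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside your usual induction. Keep the lowest dose that matches it in every repeat.
2. Treat 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml of medium, and resuspend with selection drugs but no inducer.
3. Follow counts and mRNA for at least three days, allowing for a lag of about a day.
4. Give recovered cultures 1 µg/ml tetracycline. Continued growth suggests escape from RNAi.

Also plate tenfold dilutions at washout beside washed, uninduced cells, because a minority could supply all the regrowth.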